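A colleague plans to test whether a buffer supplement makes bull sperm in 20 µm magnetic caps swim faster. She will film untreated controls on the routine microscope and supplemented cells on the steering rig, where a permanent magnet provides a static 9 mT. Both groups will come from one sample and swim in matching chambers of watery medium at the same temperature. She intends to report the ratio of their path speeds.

These speeds will come from tracks recorded under two magnetic conditions, with only the supplemented group in a field. That field alone makes capped bull sperm about 1.6 times as fast along their paths, so a useless supplement could appear to give a 60% improvement. Matching beat frequencies would not validate the comparison, since the field adds distance per beat without discernibly changing the rate.

She should film both groups on the steering rig at 9 mT, process the tracks identically, and judge the supplement by that ratio.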